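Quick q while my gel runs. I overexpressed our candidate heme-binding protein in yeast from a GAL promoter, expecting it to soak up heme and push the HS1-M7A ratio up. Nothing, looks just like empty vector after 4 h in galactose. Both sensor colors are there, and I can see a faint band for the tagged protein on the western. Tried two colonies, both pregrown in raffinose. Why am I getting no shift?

My best bet is too little protein, given the faint band. Likeliest first:

- Expression is too low. Try overnight induction in 2% galactose, keeping cells in log phase, or a 2µ plasmid.
- Heme synthesis replaces what it binds. Repeat with partial inhibition, titrating 25 to 100 µM succinylacetone.
- The sensor is already nearly empty. This is common on glucose in strains with functional HAP1, such as W303, which have less free heme than BY4741.
- The protein is misfolded, mislocalized or binds too weakly.

The quickest check is empty vector grown overnight in galactose with and without 500 µM succinylacetone, alongside your longer induction. If the drug doesn't raise green/red, try the higher-affinity HS1 if your HAP1 is functional, and otherwise troubleshoot the assay. If it does, and stronger expression still does nothing, move the tag or test the purified protein by hemin titration. A flat ratio doesn't rule out binding.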